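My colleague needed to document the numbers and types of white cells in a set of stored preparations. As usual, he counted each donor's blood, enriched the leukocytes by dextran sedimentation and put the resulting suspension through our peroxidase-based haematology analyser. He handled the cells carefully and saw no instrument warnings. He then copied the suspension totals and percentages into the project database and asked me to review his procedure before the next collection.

Replace the suspension percentages with a differential that does not depend on peroxidase. He should count a stained cytospin from each fresh preparation, or use flow cytometry with lineage markers if he needs precise monocyte figures.

Careful handling does not prevent neutrophils from shedding myeloperoxidase during sedimentation. The analyser assigns some of these paler cells to its monocyte gate, often without a warning. His database is therefore likely to overstate monocytes and understate neutrophils.

He can keep the totals if they came from the baso channel, whose nuclear measurements are unaffected. Multiplying that concentration by the aliquot volume gives the cells stored, and multiplying again by each cytospin or flow fraction gives the number of each type.

For existing preparations, his whole-blood differentials may serve, provided they agree adequately with cytospin or flow results on the next few donors. That comparison tests whether dextran recovers the cell types equally.

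He should not apply a fixed correction, because the evidence is from a single laboratory and supplies no error rate.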